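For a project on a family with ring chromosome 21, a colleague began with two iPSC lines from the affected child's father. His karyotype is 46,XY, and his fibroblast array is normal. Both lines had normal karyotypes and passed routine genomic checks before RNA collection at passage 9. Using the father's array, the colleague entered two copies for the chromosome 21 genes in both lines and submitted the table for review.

Accept the table and continue with the expression analysis. Copying dosage from a donor's array is unsafe when the cultured cells themselves carry a ring, since it can lose or gain segments that banding overlooks. Those cultures need DNA measured at the passage studied. These lines, however, come from the father, whose chromosomes are normal, and there is no sign that they ever contained a ring. His array and the routine checks adequately support two copies. The child's diagnosis gives no reason to order extra arrays for them.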